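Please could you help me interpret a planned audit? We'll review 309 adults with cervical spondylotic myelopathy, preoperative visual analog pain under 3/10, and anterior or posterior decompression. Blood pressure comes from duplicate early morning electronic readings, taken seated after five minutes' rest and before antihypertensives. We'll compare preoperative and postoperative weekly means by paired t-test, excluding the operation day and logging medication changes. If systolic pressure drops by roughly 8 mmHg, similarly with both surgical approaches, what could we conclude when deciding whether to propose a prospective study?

Let's put sizes beside that 8 mmHg. If individual changes have a standard deviation of roughly 15 mmHg, 309 patients give us a standard error near 0.9 and a confidence interval of about 6 to 10 mmHg. The fall would be well measured.

Could pain relief explain it? We start below 3/10, so the average improvement can only be a point or two, and early wound pain may reverse it. We would need roughly 4 to 8 mmHg per point, which is implausibly steep for mild pain at rest. Pain is unlikely to contribute much.

Medication changes could matter more. But if, for illustration, a fifth of patients gained treatment worth 10 mmHg, our mean would fall by only 2 mmHg. The log lets us check patients whose prescriptions stayed unchanged.

The stronger competitor is the general surgical course. Settling anxiety, habituation to measurement, blood loss and reduced activity could together contribute several mmHg, possibly the whole fall in the first postoperative week. Weekly averaging and excluding the operation day reduce brief disturbances, but cannot remove these slower ones. Agreement between approaches argues against an approach-specific effect, although both share these influences.

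We could conclude that systolic pressure is about 8 mmHg lower after decompression in patients with little preoperative pain. That is a worthwhile association and justifies proposing the prospective study, without establishing that relieving cord compression causes it. We should include ambulatory readings, medication tracking, follow-up at three to twelve months, and comparable surgical patients without cord compression.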